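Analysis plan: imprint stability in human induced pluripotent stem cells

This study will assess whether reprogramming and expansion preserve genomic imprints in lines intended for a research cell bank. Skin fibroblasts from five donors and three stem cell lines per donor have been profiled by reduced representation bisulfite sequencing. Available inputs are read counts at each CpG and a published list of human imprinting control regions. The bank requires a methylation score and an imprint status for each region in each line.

Rationale. Listed boundaries will be reviewed before scoring because they may divide or cut short the differentially methylated region. With patchy sequencing, most informative CpGs at a locus can lie just outside the listing, and a simple intersection would miss them despite ample depth.

Site testing. Stem cells will be compared with fibroblasts across the genome before any intersection. Eligible CpGs will have at least 20 reads in every sample. Differences of at least 25 percentage points with q ≤ 0.01 will be flagged.

Boundary review. This is the decisive stage. All covered CpGs will be displayed for each locus, including spaces between intervals and 2 kb flanks. Tested and hypomethylated sites will be tallied separately for intervals, gaps and flanks.

Intervals at one locus will be merged if the intervening sites are approximately 50% methylated in fibroblasts and severely depleted in affected lines. Edges will be extended through adjoining runs that reproduce this pattern, ending at the last supporting CpG. Hypomethylation alone will not qualify, since reprogramming changes methylation widely. No fixed margin will be added, because nonimprinted sequence would dilute the score.

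Scoring. One final coordinate set will apply to all samples. Each score will be the mean of 100 × methylated reads / total reads across all eligible CpGs, flagged or not. Status will follow from the score relative to donor fibroblasts. A scarcity of flagged sites will not count as retention.

Reporting. Each revision will be listed with scores and CpG counts before and after. Fibroblasts should remain near 50%, and added sites should resemble those in well-annotated regions. A locus will be declared unassessable only if its gaps and flanks also lack informative sites.

Limitations. The supporting evidence is narrow and comes from mouse cells. Selecting boundaries in the scored samples may also overstate loss, so revisions that change a status will require allele-specific confirmation. Revised intervals are working definitions and do not map functional elements.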